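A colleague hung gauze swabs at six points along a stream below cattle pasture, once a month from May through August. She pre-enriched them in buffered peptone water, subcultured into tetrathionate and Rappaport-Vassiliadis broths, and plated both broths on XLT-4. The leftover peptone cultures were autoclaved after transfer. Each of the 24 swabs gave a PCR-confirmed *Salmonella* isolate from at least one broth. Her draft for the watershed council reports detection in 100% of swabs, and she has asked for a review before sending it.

The thing to examine in a survey like this is how the negatives were scored. Both selective broths can miss *Salmonella* from surface water that would grow if the pre-enrichment were streaked directly onto XLT-4. When swabs are written off after two empty broth plates, prevalence can come out too low, and a stretch of poor recovery can pass for a seasonal absence. Such swabs need a direct plate before anyone labels them "not detected."

Here, however, every swab yielded a confirmed isolate from a broth. One confirmed isolate by any route makes a sample positive, so there is no sample whose status another plate could change. That includes any swab for which only one of the two broths worked. Discarding the peptone cultures cost her nothing for this question.

The ordinary calculation stands. She should divide 24 positive swabs by 24 tested and report 100% for those six points from May through August, with her media and incubation conditions stated. The draft can go to the council without further culture work.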